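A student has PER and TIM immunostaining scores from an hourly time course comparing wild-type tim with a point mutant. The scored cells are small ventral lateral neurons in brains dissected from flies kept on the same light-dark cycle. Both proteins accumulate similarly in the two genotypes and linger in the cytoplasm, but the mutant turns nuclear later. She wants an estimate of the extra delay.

Suppose each cell turns nuclear at time T. During the rising phase, the nuclear fraction is F(t) = P(T ≤ t). An added delay d gives F_mutant(t) = F_wild-type(t − d), so d equals the difference between half-rise times.

In some S2 sublines, T apparently includes waiting caused by scarce importin α1, which calls for testing with added importin. These scores, however, come from pacemaker neurons, where the delay is the physiological one and importin supply does not appear to limit period. Fit both curves, subtract their midpoints, and bootstrap over brains for a confidence interval.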